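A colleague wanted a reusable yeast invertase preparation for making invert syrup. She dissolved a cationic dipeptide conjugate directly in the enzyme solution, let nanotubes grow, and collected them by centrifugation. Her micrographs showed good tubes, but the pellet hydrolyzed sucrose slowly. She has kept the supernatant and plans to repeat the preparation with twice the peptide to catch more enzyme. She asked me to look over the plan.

More peptide may not help. Her invertase met unassembled peptide, which can inhibit an enzyme that binds finished tubes without harm. A weak pellet therefore need not mean poor capture. If her supernatant contains little protein or activity, the enzyme was probably inhibited, obstructed or precipitated.

Such inhibition is known for RubisCO with a few related peptides, so she should check invertase herself. She should assay it alone, with freshly dissolved peptide, and with isolated tubes at the same peptide concentration. If only the fresh solution inhibits, I recommend changing the order of addition.

She should briefly sonicate 10–20 mM peptide in enzyme-free buffer, at a pH where invertase is active and negatively charged, and leave it for three days at room temperature. Next comes a spin at about 400,000 g for one hour at 4 °C. Discarding that supernatant is essential because it holds the leftover monomer. She can then resuspend in fresh buffer, incubate with invertase for 16–20 hours at 4 °C, and pellet again. Recovery is the resuspended pellet's total activity divided by that of a matched free-enzyme control.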